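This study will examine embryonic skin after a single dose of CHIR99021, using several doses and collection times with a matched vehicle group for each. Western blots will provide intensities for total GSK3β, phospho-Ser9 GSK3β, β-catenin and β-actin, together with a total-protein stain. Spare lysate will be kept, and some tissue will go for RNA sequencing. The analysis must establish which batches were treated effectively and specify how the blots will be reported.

**Rationale.** Total GSK3β will not determine acceptance. In embryonic goose skin its signal is below control from four to twelve days after dosing, and afterwards returns to control levels or overshoots, depending on dose. The cause of the fall is unknown. A rule requiring equal totals, or one requiring reduced totals, could therefore exclude correctly treated batches. For other species or earlier collections, we will assume neither a fall nor a steady level.

**Step 1. Pilot blots.** Before fixing a rule, we will run replicate treated and vehicle samples together at each dose and time.

**Step 2. Normalization.** Each target will be divided separately by β-actin from the same lane. We will compare β-actin with the total-protein stain to check whether it has shifted too. GSK3β will never serve as the loading control.

**Step 3. Candidate criterion.** GSK3 marks β-catenin for destruction, so we will first try a rise in normalized β-catenin. We will adopt it wherever it separates treated samples from the variation among their vehicle replicates.

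**Step 4. Unclear results.** Where that separation is doubtful, we will blot spare lysate for LEF1 and c-Myc, downstream proteins that also rise in treated goose skin.

**Step 5. Phosphorylation.** Normalized phospho-Ser9 and total GSK3β will both appear beside any ratio. A halved total with a constant phospho band doubles the ratio without any added phosphorylated protein. We will attribute a ratio change to the phospho band alone only where the total is steady. Ser9 will not decide acceptance, because this ATP-competitive inhibitor does not depend on it.

**Step 6. Sequencing.** Absent Wnt pathway enrichment will not exclude a batch, since enrichment can be missing while the downstream proteins are raised.

**Decision.** Batches with comparable loading and a clear downstream protein response will be accepted, whether total GSK3β is lower, unchanged or higher.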